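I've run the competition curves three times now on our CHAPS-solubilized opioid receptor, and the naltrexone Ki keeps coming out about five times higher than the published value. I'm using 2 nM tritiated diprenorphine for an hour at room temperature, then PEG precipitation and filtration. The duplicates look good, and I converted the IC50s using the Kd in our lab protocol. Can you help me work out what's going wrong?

My first suspect is the Kd in your protocol, especially if it was measured in membranes. At 2 nM diprenorphine, the Cheng-Prusoff correction is large: a Kd of 0.2 nM divides the IC50 by 11, whereas 2 nM divides it by two. Direction matters, though. This explains your high Ki only if the true Kd is lower than the listed value. If yours is already around 0.2 nM, a fivefold error is unlikely, and a real effect of solubilization becomes the best bet.

Run diprenorphine saturation and naltrexone competition in both the extract and its parent membranes, using about 0.5 nM tracer for competition. If only the extract gives a high Ki, lower the CHAPS concentration or add lipid. Also check the paper's preparation and subtype, since naltrexone binds delta receptors considerably more weakly than mu.

Your existing counts will reveal depletion. If more than 10% of the added tracer is bound, dilute the receptor. Compare one and three hours of incubation to check equilibrium, and make fresh naltrexone, since a weak stock would shift every run equally.

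If the shift persists with a measured Kd and the membranes match the literature, report it as the affinity of the solubilized receptor.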